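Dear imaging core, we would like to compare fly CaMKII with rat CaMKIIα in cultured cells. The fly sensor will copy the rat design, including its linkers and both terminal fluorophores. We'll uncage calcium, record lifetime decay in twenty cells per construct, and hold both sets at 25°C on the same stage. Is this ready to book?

Temperature is the obvious concern in comparing fly and mammalian kinetics, but your shared stage removes that mismatch.

What gives us pause is that tags validated on one protein are moving to another. Their bulk may fall across different surfaces there, weakening interactions while the protein still looks healthy. An adenosine receptor with a large tail tag binds antagonist normally yet needs much more agonist to signal, probably because its G protein is hindered.

Here the partners are other kinase subunits, which keep one another active by phosphorylation. If the fly sensor assembles poorly, its response should be briefer and build up less, and you might credit evolution with a tagging defect.

We only suspect this for the fly protein, but the design already appears to disrupt CaMKIIβ assembly while preserving α. Please size both sensors before booking. Express each, and a singly tagged version of each kinase, separately for two days in HEK293 cells. Sonicate, ultracentrifuge and send us the supernatants for Superose 6 chromatography with GFP detection. Assembled sensors should elute near their references. If later peaks are enlarged and a denaturing gel excludes cleavage, try other linkers or tag positions and send fresh lysate.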